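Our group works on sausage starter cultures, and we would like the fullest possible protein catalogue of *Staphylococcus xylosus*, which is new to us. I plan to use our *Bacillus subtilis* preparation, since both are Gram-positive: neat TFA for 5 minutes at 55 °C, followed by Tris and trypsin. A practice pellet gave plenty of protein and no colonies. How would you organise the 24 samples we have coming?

First, split one *S. xylosus* culture and compare peptide identifications from three TFA preparations and three bead-beaten ones. Success in *Bacillus* need not transfer. In *S. aureus*, TFA can kill everything and release ordinary amounts of protein while delivering only about a third of the peptides. That evidence is limited, and your species may behave differently.

For the reference, heat 2 OD units in 500 µL of 2% SDS at 95 °C for 10 minutes. Beat with 0.1 mm silica at 6.5 m/s, three times for 45 seconds, with 90-second pauses. Clarify, clean 20 µg of protein on 150 µg of SP3 beads, reduce, alkylate and digest overnight at 37 °C with 1:50 trypsin.

Keep peptide loads and acquisition identical. Turn off match-between-runs, which can fill a weak method's gaps. Assess fully cleaved peptides, replicate variation and coverage, meaning proteins with at least two peptides divided by protein-coding genes.

Use TFA for all 24 samples if its depth is comparable. Otherwise, bead-beat them, since hotter acid risks hydrolysis.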